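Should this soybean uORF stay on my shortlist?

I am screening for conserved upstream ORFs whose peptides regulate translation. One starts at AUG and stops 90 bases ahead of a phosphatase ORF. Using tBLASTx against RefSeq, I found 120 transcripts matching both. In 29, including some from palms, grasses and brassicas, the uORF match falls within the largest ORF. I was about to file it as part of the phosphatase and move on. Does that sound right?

Filing it that way would treat an open question as settled. Through alternative splicing, authentic regulatory uORFs can appear fused in roughly one transcript in four, even among distant plants. Compute fused / (fused + separate): yours is 29/120, or 0.24. The plant cutoff of 0.3 keeps known regulators, though support near it is thin, so score some in your RefSeq release to check. Protein fragments can also land at 0.24. Mark yours as ambiguous, keep it shortlisted, and test the native leader against a frameshifted version that preserves the start and stop.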